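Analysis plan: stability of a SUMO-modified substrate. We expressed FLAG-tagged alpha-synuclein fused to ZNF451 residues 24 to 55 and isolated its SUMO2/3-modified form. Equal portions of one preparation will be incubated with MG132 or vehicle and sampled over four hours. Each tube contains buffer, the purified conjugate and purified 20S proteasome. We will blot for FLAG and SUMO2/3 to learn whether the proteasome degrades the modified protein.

Most people would compare loss of the conjugate with and without MG132 and read protection as evidence of proteasomal degradation. That is the right analysis here.

The comparison can mislead when the ZNF451 module is driving modification inside living cells. There, MG132 can lower the modified fraction, probably because SUMO2/3 becomes trapped on other proteins, so the drug is best omitted when seeking a strong signal. Evidence for this is limited and laboratories disagree, so any cellular follow-up should compare treated and untreated wells. It would also need both SUMO-interacting motifs mutated in its inactive control, since single mutants can remain active.

Our tubes, however, contain only finished conjugate and proteasome. No conjugation is taking place, and there is no free SUMO pool to drain. We will proceed as usual.

1. Preincubate the proteasome with MG132 or matched vehicle, and confirm activity and inhibition with a fluorogenic peptide substrate.
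2. Add equal amounts of conjugate, including a tube without proteasome to reveal adsorption or contaminating proteases.
3. Withdraw equal volumes at zero, one, two and four hours, and stop each in hot SDS sample buffer.
4. Blot for both FLAG and SUMO2/3, keeping signals within the linear range.
5. Calculate the fraction remaining as the intact conjugate signal divided by its signal at time zero.
6. Repeat in three independent runs, and report the paired difference between MG132 and vehicle at four hours with its confidence interval.

Loss that requires the proteasome and is slowed by MG132 will be scored as proteasomal degradation. If the conjugate persists despite confirmed enzyme activity, we will report no detectable degradation by 20S proteasome under these conditions.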